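Counting objects misleads whenever one object can contain several of the things you care about.

A biguanide sanitizer can gather bacterial viruses into clumps without destroying them. Each clump clears just one spot on a lawn of bacteria, so counting those spots misses survivors and flatters the product.

Similarly, some cells collect fluorescent parkin protein into a couple of large patches on damaged mitochondria. An inhibitor reduces the protein in each patch while barely changing their number. The mechanisms differ, but both counts hide the contents.

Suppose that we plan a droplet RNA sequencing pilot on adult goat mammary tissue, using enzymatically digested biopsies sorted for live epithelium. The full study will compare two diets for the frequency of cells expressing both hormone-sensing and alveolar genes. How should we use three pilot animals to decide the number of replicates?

That frequency is a count of barcodes, which can hide contents too. Two attached neighbors would score as one double-positive cell, inflating it. We might then size a study around differences in digestion, which extra goats would never correct.

Estimated doublet rates in dissociated epithelia can reach around 30% after sorting, probably from incomplete separation. Goat tissue needs checking, and the platform's chance-based rate cannot clear it.

1. Cluster each pilot animal separately, retaining cycling cells.
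2. Average the two parents' mean normalized profiles into a synthetic doublet. Check whether the mixed cluster matches it at a correlation of at least 0.99.
3. Exclude a matching cluster if it also has elevated UMI and gene counts, no distinguishing markers and concentrated DoubletFinder calls.
4. Calculate replicates only for a population that survives and is confirmed in situ.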